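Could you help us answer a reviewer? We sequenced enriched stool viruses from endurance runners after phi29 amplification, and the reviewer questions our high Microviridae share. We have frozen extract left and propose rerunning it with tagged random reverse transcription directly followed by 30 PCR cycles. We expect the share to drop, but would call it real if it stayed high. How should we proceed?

Change the control experiment. Your proposed workflow recovers single-stranded DNA without separate second-strand synthesis, plausibly through DNA copying by reverse transcriptase and primer carryover. Expect Microviridae to remain about as dominant, which would not show whether their share is an artifact.

Instead, add known single- and double-stranded spike-ins to the frozen extracts and prepare libraries compatible with single-stranded DNA, without preamplification. Verify spike-in recovery, then compare each runner's share with the phi29 result. Because findings on your proposed workflow are sparse and inconsistent, run it alongside on a few extracts to check its behavior.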